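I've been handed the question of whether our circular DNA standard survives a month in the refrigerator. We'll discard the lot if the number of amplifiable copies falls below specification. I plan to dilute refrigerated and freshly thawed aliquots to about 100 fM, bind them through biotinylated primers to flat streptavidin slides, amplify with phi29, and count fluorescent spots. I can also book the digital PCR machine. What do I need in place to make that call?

Above all, I need 15% PEG 4000 in the amplification from the first run. Products made in plain buffer can flatten into dim shapes with several peaks, so some go uncounted and others count more than once. I could reject a good lot or pass a bad one. With PEG, each captured circle can give about one bright, round spot. I'll skip compaction oligonucleotides, which make products smaller but can leave far fewer to count.

That behavior is established for one slide product and enzyme, so on ours it's a risk to check. I'll run the thawed aliquot at 0% and 15% PEG in duplicate, add a blank without circles, hold imaging and analysis settings constant, and examine the raw images. If PEG helps, I'll titrate between 10% and 20%. If neither looks good, I'll check ligation, capture, enzyme and coating.

The specification is in absolute copies, and capture alone can lose about half. Across a dilution series, I'll therefore compare total spots with input minus unbound circles, measured by digital PCR over the ligation junction. I'll judge the lot only after that calibration.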